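Old mice can have a smaller share of blood stem cells lit by an inflammation reporter than young mice, despite stronger signalling. One possible reason is that activated cells differentiate and drop out of the count.

In bacteria, mutants of the DNA clamp ParB pile up in the closed state even off DNA, exaggerating loading. Normal ParB loads well but is rarely caught closed, probably because it reopens rapidly. Each tally reflects departures as well as arrivals.

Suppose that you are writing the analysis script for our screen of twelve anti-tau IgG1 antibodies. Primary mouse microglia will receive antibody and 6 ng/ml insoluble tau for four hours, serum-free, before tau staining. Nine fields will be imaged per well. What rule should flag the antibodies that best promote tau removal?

Digested tau drops out of the count like a differentiated stem cell, while undigested tau persists like the mutant clamp. Flagging bright wells can therefore select the poorest clearers. In these cultures, Fc-competent IgG1 can give 0.3–0.7 of control staining. Preventing Fcγ receptor binding gives about 2, probably because complexes enter but resist clearance.

1. Measure S, the above-background tau spot area per viable cell.
2. Calculate R = S(candidate)/S(isotype) within each preparation.
3. Rank by 1 − R across 0.01–10 µg/ml and three preparations.
4. Retest hits beside their D265A variants, where a rebound argues against masked detection.
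5. Confirm acidic delivery with pHrodo-labelled antibody, including wells without tau.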